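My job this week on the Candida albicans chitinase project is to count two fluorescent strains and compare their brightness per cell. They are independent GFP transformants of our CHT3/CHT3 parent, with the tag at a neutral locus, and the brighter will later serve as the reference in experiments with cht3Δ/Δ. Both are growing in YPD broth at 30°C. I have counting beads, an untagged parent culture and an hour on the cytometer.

Is there any reason to distrust counts from these flasks? There would be if they held the homozygous cht3 deletion. Without that chitinase, mothers and daughters remain joined in YPD broth, so several cells pass as one bright event. That is when I would grow every strain on Winge agar and harvest straight from the plates.

But both transformants have their two CHT3 copies, as does the untagged control. The deletion strain isn't in this week's samples. These cells should separate as ordinary yeast do in YPD at 30°C, and two rounds of plates would gain me nothing.

I'll use the broth cultures, harvested at the same growth phase. After washing them into PBS, I'll vortex, take my customary glance down the microscope and add beads. I'll gate singlets by area versus width for the brightness comparison, set background with the untagged parent and compare median GFP signals. Concentration in the tube is yeast events divided by bead events, multiplied by the bead concentration, and I'll scale that by my dilution. The medium and harvest time go in the notebook as always.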